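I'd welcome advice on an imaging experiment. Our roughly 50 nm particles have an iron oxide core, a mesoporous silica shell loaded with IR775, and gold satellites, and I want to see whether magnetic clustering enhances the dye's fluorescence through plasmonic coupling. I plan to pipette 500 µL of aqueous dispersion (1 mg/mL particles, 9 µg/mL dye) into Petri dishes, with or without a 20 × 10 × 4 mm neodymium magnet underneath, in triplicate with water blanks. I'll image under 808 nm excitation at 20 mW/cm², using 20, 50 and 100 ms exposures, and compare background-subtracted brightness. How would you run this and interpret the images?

A brighter patch over the magnet would look like plasmonic enhancement, since clustering brings gold satellites closer together and can strengthen local fields.

However, the magnet also gathers the dye. Collecting particles from the whole drop into a tenth of its area would give roughly ten times the dye per pixel with no change in emission per molecule. Water blanks and different exposures cannot separate these effects. Dense packing can also reduce emission through reabsorption or quenching.

I would add matched dye-loaded particles without gold and check that they collect similarly. Image the entire drop before and during collection, with fixed geometry, flat-field correction and an unsaturated exposure, and put a magnet under the blanks too. Compare the change in total integrated fluorescence between particle types, repeating at lower concentrations to check for reabsorption. A larger gain with gold, ideally accompanied by a shorter fluorescence lifetime, would support coupling.

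As planned, expect a bright patch if the particles collect, but it will show accumulation and cannot establish plasmonic enhancement.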